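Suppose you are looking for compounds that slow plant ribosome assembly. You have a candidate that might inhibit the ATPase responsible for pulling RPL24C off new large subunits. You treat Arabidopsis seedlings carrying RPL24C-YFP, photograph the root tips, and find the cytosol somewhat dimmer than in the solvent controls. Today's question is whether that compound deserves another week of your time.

Reject it now, and you may discard a working inhibitor. Yeast and human cells teach us to expect brightening, but Arabidopsis RPL24C-YFP is already strongly cytosolic, and genetically blocking release lowers that signal. Your microscope adds free and bound protein together, so the total can shrink while more gets stuck.

Repeat the treatment with YFP-NOG1-1, which is normally nucleolar and is thought to leave the particle after RPL24C. Using identical settings, look for higher background-subtracted cytosolic intensity than in controls. Then confirm by mass spectrometry that cytosolic 60S fractions retain RPL24C.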